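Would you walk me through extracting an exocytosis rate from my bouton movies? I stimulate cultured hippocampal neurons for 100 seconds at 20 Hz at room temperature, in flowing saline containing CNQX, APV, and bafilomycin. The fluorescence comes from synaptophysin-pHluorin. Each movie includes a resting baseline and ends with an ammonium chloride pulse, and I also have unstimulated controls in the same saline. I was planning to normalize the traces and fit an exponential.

Your plan is appropriate. Fitting bouton fluorescence can underestimate exocytosis when the signal is FM4-64 destaining, because that dye must escape before the membrane is retrieved, and perfusion does not guarantee it. Such experiments call for a β-cyclodextrin scavenger during the train. Reports on this vary, so anyone using that dye should also verify that faster-dissociating FM2-10 gives no faster destaining.

Your reporter is pHluorin, which is attached to a vesicle protein and brightens when fusion exposes it to neutral saline. No dye has to leave, so a scavenger has nothing to clear. Bafilomycin prevents reacidification, which keeps retrieved vesicles bright and makes the rise a cumulative record of first fusions. You can proceed in the standard way.

1. Correct the movies for movement, and select boutons using the ammonium chloride response so that you do not favor strong responders.
2. Subtract local background, and average the resting frames to obtain F0.
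3. Inspect the unstimulated controls for bleaching or a gradual rise in bafilomycin, and correct for any appreciable drift.
4. Confirm that the stimulated signal reaches a plateau, and calculate y = (F − F0)/(Fplateau − F0). If it is still rising, fit the plateau as a free parameter or use a longer train.
5. Fit y = 1 − exp(−kt), with t measured from stimulus onset. Check the residuals, and report rates in successive windows if one exponential describes the trace poorly.
6. Divide the plateau increase by the ammonium chloride increase, both measured from F0, to estimate the fraction of vesicles that recycle.
7. Summarize boutons within each coverslip, and repeat across independent cultures.

Report k with the temperature and stimulation frequency. At 20 Hz, the readily releasable pool is spent within seconds, so k mostly describes the recruitment of reserve vesicles rather than release probability.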